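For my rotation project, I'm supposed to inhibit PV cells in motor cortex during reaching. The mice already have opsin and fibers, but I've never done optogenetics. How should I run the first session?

Treat the first session as a pilot in one well-trained mouse, aiming to find the lowest effective light level. Inhibiting PV cells disinhibits cortex, so too much can cause seizures.

Confirm the opsin and that it has had at least three weeks to express. Arch takes green to yellow light, halorhodopsin amber, and GtACR2 blue. Have a labmate show you laser safety and how to measure power at the patch cord tip, allowing for loss through the implant. Get the mouse reaching normally while tethered for two or three days beforehand.

On the day, clean the ferrules, cover the connection with black tubing and collect 20 baseline reaches. Then deliver light on a random 25% of trials, for about one second from the cue or reach onset, with a 200 ms ramp down. Start at 0.5 mW or less, moving in small steps toward 3 to 5 mW only if nothing changes. Stop for the day if you see twitching, rhythmic jerks or freezing that outlasts the light.

Strong disinhibition may also leave cortex persistently bursty, affecting control trials too. This varies between labs and is uncertain in motor cortex, so compare light-off reaches with baseline after each step. If they stay worse, stop and ask about a recording to check.

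Record video synchronized to the light trigger, since trajectories can change while success rate holds. Once you've chosen a power, keep it fixed over several sessions and repeat the protocol in opsin-negative mice.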